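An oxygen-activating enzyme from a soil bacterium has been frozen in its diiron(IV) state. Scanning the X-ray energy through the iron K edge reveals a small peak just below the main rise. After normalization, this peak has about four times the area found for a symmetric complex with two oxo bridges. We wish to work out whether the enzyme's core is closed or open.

The peak arises from weak 1s→3d transitions. Losing centrosymmetry admits dipole-allowed 4p character, increasing the oscillator strengths f and hence the area, proportional to Σf. Nothing here requires a terminal oxygen. Unequal bridges therefore work too, giving up to roughly fourfold enhancement, a lightly tested estimate worth recalculating for your site.

Topology must consequently come from other observables. Two bridges hold the irons close, so measure their separation by EXAFS. Unequal bridges give the nuclei different electron densities, so compare Mössbauer isomer shifts. Close, dissimilar irons support a distorted closed core, while distant, similar irons support an open one.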